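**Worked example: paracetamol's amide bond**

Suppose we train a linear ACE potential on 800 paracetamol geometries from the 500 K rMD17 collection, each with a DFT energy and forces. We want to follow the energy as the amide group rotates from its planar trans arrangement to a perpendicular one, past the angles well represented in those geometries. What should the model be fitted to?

Fit it to forces and to energies measured from isolated atoms. Calculate free carbon, hydrogen, nitrogen and oxygen atoms with the dataset's settings, and freeze the one-body terms at those energies. For paracetamol the target is

E_total − 8E0(C) − 9E0(H) − E0(N) − 2E0(O).

These numbers will be large and negative. Leave them that way, since centering them restores the mean reference. Use slightly stronger regularization than the setting with the smallest force error.

A mean reference is tempting because it scores a little better on held-out frames. Those frames, however, resemble the training data and reveal little about a perpendicular amide. When azobenzene is twisted past its training range, mean-referenced ACE shows an energy decrease that is not real, although nothing dissociates. The atom-referenced model behaves sensibly much further, somewhat overshooting DFT.

For an amide, the same gain is unproven. Calculate ten DFT points at 10° intervals from 180° to 90°. If the model misses their shape, add twisted training geometries and test a new scan. Then read the qualitative profile from the atom-referenced fit.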